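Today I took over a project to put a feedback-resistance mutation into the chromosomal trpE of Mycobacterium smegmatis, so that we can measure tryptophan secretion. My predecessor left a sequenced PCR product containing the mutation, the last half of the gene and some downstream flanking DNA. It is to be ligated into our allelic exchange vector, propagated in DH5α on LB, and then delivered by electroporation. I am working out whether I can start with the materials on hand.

Seeing this allele next to DH5α makes me pause. A complete feedback-resistant trpE expressed from hsp60 can be impossible to recover in E. coli, probably because the uncontrolled enzyme upsets chorismate metabolism. That explanation is not firmly established, but with such a construct I would not trust LB or a missing partner subunit. I would put the ligation straight into mycobacteria and verify it there.

So could my plasmid make the enzyme? The insert contains only the last half of the coding region. Even if something in the backbone transcribes it, there will be no functional TrpE. The complete mutant gene comes into being only after recombination with the M. smegmatis chromosome. I therefore have no reason to avoid E. coli, and allelic exchange benefits from the plentiful plasmid that it supplies.

I will ligate this afternoon, transform DH5α, and pick a few colonies tomorrow. After a diagnostic digest and sequencing across the insert, I will prepare a larger batch of plasmid and carry out the exchange as planned.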